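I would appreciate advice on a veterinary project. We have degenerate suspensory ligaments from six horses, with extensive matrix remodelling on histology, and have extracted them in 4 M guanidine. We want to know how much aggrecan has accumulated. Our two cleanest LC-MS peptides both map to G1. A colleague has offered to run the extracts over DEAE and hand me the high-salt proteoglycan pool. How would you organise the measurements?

Keep some of every extract off the column, and measure total extractable G1 in that. In remodelled tissue, much aggrecan G1 may persist as cleaved fragments without the heavily charged glycosaminoglycan region. These elute early, so the high-salt pool can give weaker G1 peaks despite being cleaner.

That expectation rests on limited evidence from diseased aorta, so test it in ligament first.

1. Dialyse a few extracts into buffer containing 150 mM NaCl, pH 7.5, and reserve input.
2. Ask your colleague for the flow-through, the early peak (about 250–600 mM) and the late peak (650–900 mM).
3. Deglycosylate and trypsinise everything alike, and inject equal peptide masses.
4. Sum intensities in 50-residue bins and plot log2(late/input) along aggrecan. Look for negative values over G1 and possibly positive ones over G3, which could cancel in a protein total.
5. Immunoblot the fractions. Small G1 fragments eluting early, with decorin eluting late, indicate that the column worked.

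For chain-bearing aggrecan, try G3 alongside G1 in the late pool, and report each domain separately.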